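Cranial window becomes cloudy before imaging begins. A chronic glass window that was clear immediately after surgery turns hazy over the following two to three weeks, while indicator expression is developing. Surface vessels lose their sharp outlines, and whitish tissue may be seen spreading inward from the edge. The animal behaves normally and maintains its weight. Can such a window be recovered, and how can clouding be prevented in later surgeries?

Sometimes, but whitish tissue advancing from the edge is usually thickened dura or regrowing bone, and neither tends to clear. Diffuse inflammatory haze often does, so wait one to two weeks and try imaging anyway. If growth continues, replace the glass and remove the tissue under anesthesia, if your protocol permits, or use another animal. Pus or discharge suggests infection and needs veterinary attention.

For prevention, leave no space for regrowth. In mice, bond one or two 3 mm coverslips to a 5 mm one, so the plug fits the craniotomy snugly and rests gently on the dura. Drill intermittently with saline cooling, keep the dura intact, remove bone chips, and stop all bleeding before sealing completely. Preoperative dexamethasone (about 2 mg/kg) and postoperative carprofen help limit swelling and inflammation.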